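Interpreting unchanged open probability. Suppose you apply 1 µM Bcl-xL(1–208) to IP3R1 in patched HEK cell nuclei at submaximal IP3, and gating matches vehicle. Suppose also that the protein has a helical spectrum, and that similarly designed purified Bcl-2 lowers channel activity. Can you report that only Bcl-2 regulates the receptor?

No. Your Bcl-xL lacks its membrane anchor. It folds well without it, but fails at a concentration where full-length protein inhibits. Purified Bcl-2 keeps working without its anchor, so that control cannot vouch for your construct.

Prepare Bcl-xL(1–233) and check by intact mass or isoelectric focusing that production left the tail whole, as routine gels miss clipping. Confirm that it blocks Bax-mediated dye release from liposomes. Try the short form at higher concentrations before labeling it inactive, though these may not restore inhibition. Repeat the recordings with full-length protein before reporting.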